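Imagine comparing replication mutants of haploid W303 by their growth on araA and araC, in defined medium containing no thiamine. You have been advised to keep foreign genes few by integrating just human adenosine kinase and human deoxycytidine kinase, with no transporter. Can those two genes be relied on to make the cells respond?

Yes, they sensitise W303 to both drugs under these conditions.

A spot grows poorly when drug enters, is phosphorylated and then hinders replication. Native uptake provides enough entry, whereas native kinases provide too little phosphorylation. Supplying the kinases therefore completes the chain, without the transporter used for thymidine labelling.

The gap between two strains also depends on concentration, which this argument does not fix. So integrate both genes, test about 10–400 μM of each drug, and adopt a dose at which the parent grows but its Pol δ proofreading mutant is inhibited.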